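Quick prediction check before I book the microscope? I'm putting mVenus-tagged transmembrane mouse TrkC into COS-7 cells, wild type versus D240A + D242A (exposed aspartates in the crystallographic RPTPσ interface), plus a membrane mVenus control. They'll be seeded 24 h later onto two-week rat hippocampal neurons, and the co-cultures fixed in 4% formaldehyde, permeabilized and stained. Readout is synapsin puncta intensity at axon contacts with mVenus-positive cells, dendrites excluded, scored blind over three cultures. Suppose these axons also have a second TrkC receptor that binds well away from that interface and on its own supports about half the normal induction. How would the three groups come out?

Let's start with what the mutant keeps. Removing two interface aspartates should largely abolish RPTPσ binding while sparing a distant site, provided the protein reaches the surface. Could we lose that too? Surface expression would have to fall substantially to erase the second receptor's contribution, and exposed aspartate-to-alanine changes usually leave a fold intact. That makes it unlikely, although mVenus also reports internal protein, so staining unpermeabilized cells for the ectodomain would help explain an unexpectedly low result.

Now we walk through the other materials. With mVenus on the cytoplasmic side, it stays clear of both binding sites, and any weak dimerization is shared by both TrkC constructs. Mouse and rat proteins are similar enough that we expect recognition. COS-7 membranes, the culture substrate and medium may contribute background clustering, which our membrane control captures. Formaldehyde and detergent arrive after induction, preserve synapsin staining and normally leave enough mVenus fluorescence to find the cells. None selectively hides the mutant's activity.

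Could native synapses fill in the difference? They are plentiful at two weeks, but excluding dendrites removes most, leaving a background common to all groups.

So we expect wild type highest, D240A + D242A intermediate, and membrane mVenus lowest. If we set control to 0 and wild type to 100, the mutant should be roughly 50, because the second receptor still works. That is half the increase above background, so its raw intensity will be more than half of wild type's.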